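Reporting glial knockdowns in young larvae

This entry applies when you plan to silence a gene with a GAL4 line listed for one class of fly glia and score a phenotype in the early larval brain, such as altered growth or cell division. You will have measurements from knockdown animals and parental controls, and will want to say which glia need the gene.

1. Cross the driver to a nuclear reporter, matching the assay's age, diet and temperature. Stock descriptions can be too narrow: in fed, day-old hemispheres, "subperineurial" moody-GAL4 labels most subperineurial glia but also almost half of neuropil glia.
2. Stain for Repo and image about ten hemispheres, so that unlabeled glia are counted too.
3. Classify every Repo-positive nucleus with the reporter hidden, to keep expectations out of the scoring. Use morphology and position: subperineurial glia lie at the surface, cortex glia among neuroblasts and neuronal cell bodies, and neuropil glia along the neuropil.
4. Divide each subtype's labeled cells by its total to get coverage. Divide labeled cells of the intended subtype by all labeled cells to see how selective the line is.
5. Write the conclusion from these counts, remembering that labeling only identifies candidates. If it is confined to one subtype, name that subtype. Otherwise, assign the requirement to the driver-expressing cells as a group and list every substantially labeled population.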